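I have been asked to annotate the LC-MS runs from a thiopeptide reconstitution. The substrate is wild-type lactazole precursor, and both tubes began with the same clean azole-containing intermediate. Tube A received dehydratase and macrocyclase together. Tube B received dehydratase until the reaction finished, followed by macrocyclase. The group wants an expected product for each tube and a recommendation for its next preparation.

My first instinct is to give both tubes the same answer, since they share an intermediate and enzymes. But I need to ask whether the ring could close while dehydration was under way.

In A it could, so I expect one slow serine to escape, giving +18 Da and m/z 710.21 at 2+. I must not conclude that the azoles make that serine unreactive. In B, nothing captures the peptide early. That serine has time to react, and so does the one normally retained. Five dehydrations give Dha4-lactazole, at −18 Da and m/z 692.20.

I will ask for B's linear intermediate and check that dehydration removed about 90 Da rather than 72. Subtracting leader amide and 18.011 Da from its mass should reproduce the neutral product. For both tubes I will extract those two ions plus native 701.20, then locate the differences by MS/MS, since the kinetic picture is only an inference.

For the next preparation, I will recommend mixing all the enzymes at time zero and checking against authentic lactazole.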